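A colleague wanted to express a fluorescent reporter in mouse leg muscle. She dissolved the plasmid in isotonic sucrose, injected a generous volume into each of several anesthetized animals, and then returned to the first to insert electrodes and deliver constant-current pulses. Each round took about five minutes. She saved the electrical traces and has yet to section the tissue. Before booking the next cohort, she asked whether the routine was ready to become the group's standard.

The order of work needs changing: each muscle should be pulsed immediately after its own injection.

Sucrose conducts poorly, so the stimulator must apply more voltage to pass the set current, which can nearly double the local field. Injecting in batches assumes that a generous bolus preserves this condition. In living muscle, however, about 40% of the conductance drop is lost in a minute, probably through ion entry and fluid dispersal. After five minutes, expect a field near that of uninjected tissue or somewhat weaker. Even one minute can cost about half the expression. Her sections may still glow, since late pulses work much better than injection alone, so visible fluorescence will not validate the schedule.

For the next cohort, she should proceed as follows.

1. Determine baseline conductance, G = I/V, before injection, using the intended electrodes and pulse settings.
2. Have the stimulator armed, with about double the baseline voltage available, so that it can maintain the current.
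3. Mount the electrodes on the injection needle if possible, to avoid spending time on placement.
4. Inject one muscle, center the electrodes in the bolus and pulse straight away. Note the interval and hold it constant between animals.
5. Use the recorded voltage and delivered current to calculate G_pulse. The relative field is approximately G_baseline/G_pulse. If conductance has not fallen, assume no gain and examine timing, placement and leakage.
6. Validate the setup by measuring conductance and expression after waits of zero, one and five minutes in separate muscles. If some wait cannot be removed, choose the current from the conductance at that time.

That validation matters because the evidence is limited, particularly for conductance rising above baseline. Recovery may vary with perfusion, volume and geometry, and electrode interface effects make the field estimate approximate. Saline cannot stand in for the uninjected reference, because it raises conductance and weakens the field.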